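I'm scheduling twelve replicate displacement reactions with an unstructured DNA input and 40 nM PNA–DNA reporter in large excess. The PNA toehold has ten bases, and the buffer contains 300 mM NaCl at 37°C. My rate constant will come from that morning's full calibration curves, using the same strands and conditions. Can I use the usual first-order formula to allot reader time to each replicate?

A timetable resting on one expected number is vulnerable if that number belongs to another population. Adult brain landmarks, for example, place electrodes too shallow in young rats, whose cortical currents are distributed differently. In your field, the all-DNA figure of 10⁶ M⁻¹s⁻¹ would make the slots far too short, because displacement from PNA only approaches a tenth of that, even with ten bases.

That error requires an imported rate, though, and yours will come from the very reaction you are replicating. Any slowness is already included.

Go ahead with t90 = 2.3/(kR), where R is the reporter concentration. Double that time if you want 99% completion, add your normal loading time, and schedule all twelve accordingly.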